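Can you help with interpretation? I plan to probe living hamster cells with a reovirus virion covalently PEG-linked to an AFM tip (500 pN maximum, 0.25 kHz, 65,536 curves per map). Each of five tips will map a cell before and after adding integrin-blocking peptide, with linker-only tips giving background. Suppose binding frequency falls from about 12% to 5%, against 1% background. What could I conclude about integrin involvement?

Subtracting your 1% background, virion-dependent binding falls from about 11% to 4%, a reduction of roughly two thirds. The question is whether anything besides integrin blockade could plausibly do that.

Because the peptide map always comes second, I'd first consider tip wear. Each map involves 65,536 contacts over about four and a half minutes, so a virion could be damaged or fouled. However, covalent links generally need nanonewton forces to break at these speeds, well above typical receptor unbinding forces of tens to a couple of hundred piconewtons, and 500 pN against a soft cell is gentle for a reovirus capsid. Wear would have to remove about two thirds of the activity on all five tips. Losing the virion would tend to give an abrupt drop to background, while gradual damage of that size should already show as declining binding within the first map. I think it is an unlikely main explanation, and you can check it in the recorded curves or with a mock addition.

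The peptide could also make cells retract, changing the surface you sample. That would require a substantial change in shape, which your height maps should reveal. If the cells stay spread and you compare the same region, it is unlikely to explain the fall. A scrambled peptide would cover both the addition step and nonspecific peptide effects.

You could reasonably conclude that integrins contribute substantially to reovirus attachment on these cells, with about 60–65% of virion-dependent binding events being peptide-sensitive under your conditions. The remaining four points above background could reflect incomplete blockade or other attachment factors, such as sialic acid if these cells display it. That percentage applies to millisecond contacts, and it doesn't identify the integrin or establish a role in entry. A function-blocking antibody that recognises hamster β1, or a knockout, would narrow down the receptor.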